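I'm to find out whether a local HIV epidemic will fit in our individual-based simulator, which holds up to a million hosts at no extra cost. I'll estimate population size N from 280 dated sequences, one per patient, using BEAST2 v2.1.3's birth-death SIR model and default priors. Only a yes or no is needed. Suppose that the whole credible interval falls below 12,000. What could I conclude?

Repeat samples from one person would be the standard concern, but we have one sequence each.

I do notice that N is inferred largely through its product with the per-pair transmission rate, so either can drift at the other's expense. With these settings N can be about fivefold high and the rate about tenfold low, for no known reason. Labs disagree on this, and I'd check by simulation if anyone needed the values themselves.

To spoil my answer, though, the error must carry N across the limit. If it occurs, the true figure is nearer 2,400 or less, which fits even more easily. Even a fivefold error the other way gives only 60,000. I'll run the analysis as it stands and, given that result, report that the simulator is large enough.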